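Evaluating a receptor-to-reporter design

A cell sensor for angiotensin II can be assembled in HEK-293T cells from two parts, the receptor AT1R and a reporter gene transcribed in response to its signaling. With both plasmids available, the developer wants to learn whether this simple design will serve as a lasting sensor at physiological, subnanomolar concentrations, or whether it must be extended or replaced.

The customary first move is to co-transfect the plasmids and measure a dose-response curve within a few days. For this sensor, that badly understates sensitivity. The concentration needed for a half-maximal response, the EC50, is over a hundredfold greater in such cells than in a selected pool with AT1R stably integrated. The prototype misses the physiological range even though the same parts reach it after receptor integration.

The evaluation should therefore begin with integration.

1. Deliver AT1R on a selectable Sleeping Beauty transposon, together with the transposase.
2. Grow the cells under antibiotic selection for about ten days.
3. Keep the resistant cells as a pool. Waiting for clones is unnecessary, since nearly all the change in EC50 has already appeared.
4. Supply the reporter by transient transfection.
5. Apply vehicle and an angiotensin II series running from below the intended working range to saturation, and fit the EC50.
6. Examine the response at the intended working concentrations, because the midpoint of a curve is not its detection limit.

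The exception is a sensor that will itself be used as a transient co-transfection. In that case the transient curve describes the actual product and is the right one to measure.

Is this procedure sure to work? For AT1R in HEK-293T cells, the large gain in sensitivity can be relied on, and it does not require an integrated reporter. Whether the signal is sufficient for a particular application is what step 6 determines. The tempting alternative of titrating the two plasmids deserves less confidence. Their ratio does change reporter expression and fold induction, but how much it moves the EC50 remains unsettled, so a project should not depend on it.

For a lasting sensor, make the receptor pool first and judge the design on that pool's performance.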